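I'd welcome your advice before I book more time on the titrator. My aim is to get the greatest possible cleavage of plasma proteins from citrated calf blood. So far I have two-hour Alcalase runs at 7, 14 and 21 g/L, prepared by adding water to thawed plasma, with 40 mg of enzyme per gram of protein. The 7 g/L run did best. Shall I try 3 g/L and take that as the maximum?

Dialyse the plasma before making any more dilutions. Its small solutes can hide a third to a half of the attainable hydrolysis, and at 3 g/L each milligram of enzyme would face just as much of them.

Use roughly 14 kDa tubing, keep everything chilled, and refresh the distilled water until readings settle around 1 µS/cm. Measure the recovered protein to set your new dilutions and enzyme additions. Then repeat 7 and 21 g/L with dialysed and untreated portions. Expect higher, more similar values after dialysis, but let those pairs decide, since evidence across plasma sources is thin.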